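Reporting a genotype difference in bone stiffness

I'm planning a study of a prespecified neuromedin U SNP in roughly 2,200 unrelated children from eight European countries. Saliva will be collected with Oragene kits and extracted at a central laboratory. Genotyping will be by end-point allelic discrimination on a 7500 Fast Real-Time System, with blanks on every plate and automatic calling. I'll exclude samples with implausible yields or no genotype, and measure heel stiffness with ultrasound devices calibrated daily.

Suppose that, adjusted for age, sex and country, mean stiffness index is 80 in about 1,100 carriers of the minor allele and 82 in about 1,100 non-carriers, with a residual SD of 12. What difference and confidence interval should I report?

End-point allelic discrimination responds to fluorescence from two allele-specific probes. Bacterial DNA in saliva dilutes the human template but should not generate either signal, so poor samples usually become excluded no-calls. Some miscalls could remain, and blanks would not reveal them. However, errors unrelated to stiffness shrink a difference: misassigning 1% of each group would remove only about 0.04 units, and halving the effect would require about 25% misassignment, which is implausible for this assay.

If no association existed, such errors would leave the expected difference at zero. Creating two units would require errors that track stiffness, for example through site differences in both sample quality and ultrasound readings. Central extraction, daily calibration and adjustment for country make that unlikely.

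The ordinary calculation therefore applies. The standard error is 12 × √(1/1,100 + 1/1,100), or 0.51, giving a 95% margin of 1.96 × 0.51, or 1.0. The report should state that carriers had a mean stiffness index 2.0 units lower than non-carriers (difference −2.0, 95% CI −3.0 to −1.0, p ≈ 0.0001), adjusted for age, sex and country. This is a modest association of about one-sixth of a residual standard deviation.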